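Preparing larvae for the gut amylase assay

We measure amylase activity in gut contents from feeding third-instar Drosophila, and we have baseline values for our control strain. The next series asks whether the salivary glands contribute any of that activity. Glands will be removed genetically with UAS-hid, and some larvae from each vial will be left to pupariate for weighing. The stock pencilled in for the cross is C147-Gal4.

This assay needs living larvae, and C147 with hid leaves none. Neither do AB1, T155 or 34B, probably owing to expression in essential organs.

1. Substitute GawB-derived hsp70-Gal4 without heat shock, because its constant gland activity gives ablation compatible with pupariation.
2. Incubate at 25°C and handle below 30°C to prevent body-wide induction.
3. Give all groups freshly mixed, moist yeast paste, as saliva probably lubricates food.
4. Run a small batch with nuclear GFP first, checking survival and gland absence at your sampling age, because yield and ablation timing remain uncertain.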